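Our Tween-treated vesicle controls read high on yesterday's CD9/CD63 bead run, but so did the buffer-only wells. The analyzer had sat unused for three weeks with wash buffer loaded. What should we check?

Check the wash buffer and fluid lines first. My best bet is microbial growth during the idle period, which can raise background in every well, particularly with a beta-galactosidase readout, since some bacteria make that enzyme. With the blanks also high, there is no reason yet to blame the Tween treatment.

These are the likely causes, in order:

- The buffer or lines are contaminated. Discard the loaded buffers and system water even if they look clear, clean or replace the reservoirs, and run the manufacturer's cleaning procedure. Refill with fresh solutions and prime at least three times.
- Dried salt or air is making the washes ineffective. Look for crusted probes, bubbles and aspiration errors, then clean and prime until the flow is steady.
- A reagent has deteriorated. Replace any substrate left aboard, and prepare fresh detector and enzyme conjugate in fresh diluent.

Save some old buffer before cleaning. For a quick test, mix old and fresh buffer separately with fresh substrate and compare fluorescence on a plate reader after 30 to 60 minutes. A rise with only the old buffer points to enzyme contamination, although a negative result doesn't clear the lines.

After cleaning, run about eight blanks and a known positive with fresh substrate, comparing raw signals with your historical values. Blanks that fall through the run suggest more flushing is needed. If they stay high, run beads with diluent replacing both detector and conjugate. A high reading then implicates the instrument, substrate, beads or diluent, while a low one points to the detection reagents or poor washing. If fresh reagents and a second cleaning don't help, ask service about decontamination or new tubing.

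Repeat yesterday's samples once the blanks recover. The Tween controls may remain high, since Tween-20 can raise the signal, probably by splitting vesicles into fragments that still carry both markers. For a negative control, sonicate a cooled, detergent-free aliquot for about 20 minutes, using a time course to confirm that your CD9/CD63 signal falls near the blank. You could also try 0.5% Triton X-100, checking that it removes the signal. Before the next long break, run the extended shutdown procedure so that buffer isn't left standing.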